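# Separating gene dosage from cluster location

Use this when explaining why titer rose after you integrated an extra biosynthetic cluster into its native Streptomyces producer.

In wild-type S. rimosus, deleting the native oxytetracycline biosynthetic genes and integrating an improved producer's cluster elsewhere raises titer up to about fivefold, matching strains with both native and added clusters. A gain therefore does not show that both clusters are needed. Integration changes copy number and chromosomal context together, so comparison with the parent or an empty vector cannot separate them.

Position is a possible cause, since a heterologous cluster's titer in S. albus varies up to eightfold with integration site. It has not been shown to explain the oxytetracycline gain, which could instead come from the cluster's source, duplicating leftover regulatory and resistance genes, or integrating twice.

Results differ between labs, so check your own strain. In wild-type S. diastatochromogenes, relocation only restores toyocamycin titer, while two copies about double it. Relocation also mostly just restores titer in improved oxytetracycline producers. Where an extra copy helps such strains, dosage is the reasonable reading. The relocation gain is known from small cultures of one strain, and is not established for other media, fermenters, or that strain's own cluster after complete deletion.

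To build the control, delete everything the construct carries from the native locus and confirm that production stops. Clone the cluster from the same parent, then integrate it into both the parent and the deletion strain. Include the parent carrying empty vector, which can itself raise titer slightly in improved producers. ΦC31 vectors can also enter secondary sites, so your best clones may carry more copies than intended.

For the check, confirm copy number and site by qPCR and junction PCR. Then ferment several independent empty-vector (E), relocated single-copy (R) and two-copy (D) clones beside the parent, comparing titer distributions rather than the best clones. R − E is the gain from the relocated construct, and D − R is the gain from keeping the native copy.

- If R matches E and D is higher, credit dosage.
- If R matches D and both exceed E, report that one relocated copy suffices, although precursor supply could be capping both. Exclude sequence differences and leftover genes before crediting position.
- If R lies between E and D, report that both relocation and dosage appear to contribute.

If you only want a better producer, skip the relocation control and keep clones whose gain holds on retesting. If you need the explanation but cannot build the control, report that the integrated cluster raised titer and leave the cause open.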